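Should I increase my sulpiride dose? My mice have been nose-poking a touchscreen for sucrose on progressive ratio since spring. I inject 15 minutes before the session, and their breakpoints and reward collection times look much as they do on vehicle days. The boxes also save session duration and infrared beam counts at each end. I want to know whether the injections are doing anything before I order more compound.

Check the beams first. Wandering around the box can decline under dopamine blockade while practised, cued actions, including fetching sucrose, remain normal. Your two measures cannot establish that the drug is inactive or movement unaffected.

Calculate breaks per minute for each end separately, since session lengths vary, and compare each mouse with its own vehicle days. If rates are down, treat the drug as active and pilot a 40-minute delay before escalating, because sulpiride enters the brain poorly. This pattern has limited support, and reduced movement alone does not prove brain action.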